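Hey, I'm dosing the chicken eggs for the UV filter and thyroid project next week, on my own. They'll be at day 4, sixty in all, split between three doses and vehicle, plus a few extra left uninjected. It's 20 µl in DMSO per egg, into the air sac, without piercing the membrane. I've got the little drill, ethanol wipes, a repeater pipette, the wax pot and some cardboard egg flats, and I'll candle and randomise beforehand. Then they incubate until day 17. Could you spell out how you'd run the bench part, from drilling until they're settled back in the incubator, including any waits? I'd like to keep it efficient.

The efficient-looking routine is to drill all sixty, dose them all, then wax them all, with the eggs standing in the flats. Cooling is a modest worry, since day 4 embryos tolerate a short spell on the bench, and wiping and sealing should cover contamination. The repeater is fine with a DMSO-compatible tip, primed for each solution.

What bothers me more is where the drop sits. At day 4 the yolk rotates so that the embryo floats uppermost, which in an upright egg puts it just beneath the air sac. Leaving the membrane intact prevents mechanical injury, but DMSO crosses membranes readily. So 20 µl could sit almost undiluted over a tiny embryo and its vessels for as long as the egg stands there. Laying the egg on its side lets the embryo float away from that spot. I can't put a number on the mortality risk, but I think it's real enough to set your workflow, particularly as batching would give some eggs much longer exposure than others.

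I'd therefore take out about ten at a time, with treatments mixed across batches. Have the wax melted, the solutions at room temperature and a tray ready to hold eggs sideways. Stand them blunt end up, wipe the marked air sac, let the ethanol dry and drill the whole batch. Then finish each egg individually: dispense 20 µl, seal with a dab of wax, and lay it horizontally as soon as the wax skins over, ideally within half a minute of dosing. Return each batch within about fifteen minutes, giving the uninjected eggs the same bench time. Incubate them horizontally at around 37.5°C with your usual humidity and turning.

The only waits are for ethanol to dry and wax to set. Skip any upright soaking period, and get each egg onto its side before dosing the next.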